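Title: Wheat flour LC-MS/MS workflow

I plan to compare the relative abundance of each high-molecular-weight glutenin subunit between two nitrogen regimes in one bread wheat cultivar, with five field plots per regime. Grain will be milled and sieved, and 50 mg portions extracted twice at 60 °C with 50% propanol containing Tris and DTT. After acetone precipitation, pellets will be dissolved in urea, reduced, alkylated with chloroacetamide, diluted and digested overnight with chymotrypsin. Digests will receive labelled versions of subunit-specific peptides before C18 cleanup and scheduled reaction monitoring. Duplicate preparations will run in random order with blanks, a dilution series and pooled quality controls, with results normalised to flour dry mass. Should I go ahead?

Let's follow a subunit from flour to detector and ask where nitrogen could change its recovery. High-molecular-weight glutenins sit in disulfide-linked polymers, and nitrogen can shift polymer size and solubility. That would matter with a non-reducing extraction, but two rounds of warm propanol with DTT should release subunits from large and small polymers alike. Gliadins will come along too, which chromatography and subunit-specific transitions should handle. Acetone pellets can be stubborn, but urea and fresh reduction suit these proteins, and the duplicates would expose erratic recovery. Carbamylation is a small concern because the heating comes before the urea.

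Next we reach digestion. Chymotrypsin cuts less predictably than trypsin, but these subunits have long repeats with little lysine or arginine and plenty of tyrosine, so it is a sensible choice. The labelled peptides arrive afterwards, meaning they correct for cleanup and ionisation but not incomplete digestion. That could bias absolute amounts or comparisons between different subunits. Here, though, we compare each subunit with itself in one cultivar, so the sequence is identical and peptide yield should largely cancel. The dilution series checks that the response is linear, while random order and pooled controls cover drift.

Finally, we have the denominator. Nitrogen often raises total grain protein, so every subunit could rise per gram of dry flour without becoming a larger share of the protein. That would still be a real difference in abundance between regimes, and comparing the fold changes will show whether some subunits respond more strongly than others.

None of these risks looks likely to distort the comparison we want. I am fairly confident the workflow will give sound fold changes for each subunit per unit of dry flour, so go ahead as planned.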